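**Marking transfected neurons in overexpression assays**

A common way to mark transfected cells is to link the test gene to a fluorescent reporter through a 2A peptide. For the transcription factor KLF6, this design can make an active gene look inactive. In plasmid-transfected postnatal rat cortical neurons, untagged KLF6 lengthens neurites by roughly a third, while KLF6-2A-mCherry has a weaker effect. Expect to lose most of the gain, though that estimate rests on little evidence.

The cause is unknown, including whether the cells contain less KLF6 or the protein works less well. Reporter fluorescence doesn't establish full activity, and neither does success with a relative. The engineered relative VP16-KLF7 is reported to promote axon regeneration as a 2A-mCherry construct, but whether it matches its own unlinked form isn't established.

**What to do**

1. Use untagged, wildtype KLF6. A CMV vector works, and no VP16 domain is needed.
2. Mark cells with a separate EGFP plasmid. One part reporter to four parts test plasmid is workable, and is reported to give over 90% co-expression. With two test plasmids at 1:4:4, expect about 80% of marked cells to express both.
3. Compare against an inert gene such as EBFP, with the same backbone and total DNA. Immunostain to confirm that marked neurons have elevated KLF6.
4. For dissociated cultures, use postnatal day 7 neurons, because the gain from untagged KLF6 is clear at that age and not at day 3. Two to three days in culture works.

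**If you need a linked reporter**

Whatever your gene, run the linked construct, the untagged gene and the inert control side by side in your own assay. Mark the cells as you would in real use, and compare the two constructs directly. If neither beats the control, the test says nothing about the linkage, so check expression and the assay.

**Limits**

The loss applies to KLF6 placed upstream of T2A-mCherry in a short neurite assay. Whether it extends to other genes, to other layouts such as reporter-first or IRES, or to viral delivery in vivo isn't established, so those cases need the same check.

**The decision**

For KLF6, use the untagged gene with a separate reporter. For any gene, keep a linked construct if it beats the control and matches the untagged version with adequate precision. Retest untagged before believing a negative result from a linked construct.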